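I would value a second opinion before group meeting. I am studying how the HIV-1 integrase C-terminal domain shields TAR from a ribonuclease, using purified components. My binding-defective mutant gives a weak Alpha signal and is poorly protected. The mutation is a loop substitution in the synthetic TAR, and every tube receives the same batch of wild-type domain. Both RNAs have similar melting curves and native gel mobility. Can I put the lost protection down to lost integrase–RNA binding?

Go ahead with that interpretation, and finish with an ordinary protection titration.

Extra work is needed when someone mutates the RNA-binding surface of integrase and then interprets a phenotype in cells or virions. Substitutions such as K264A/K266A and R269A/K273A impair binding to the host protein INI1/SMARCB1 about as much as binding to RNA, leaving two explanations for one defect. Your substitution is in the RNA, the protein surface is intact, and your purified reactions contain no INI1. An INI1 assay would therefore add nothing to this conclusion.

Titrate the domain against each RNA in the same buffer, at about 100 mM NaCl. Digest each RNA without integrase as well, because a loop change can alter how readily a nuclease cuts. Keep digestion in its initial linear range, and calculate protection as 1 − (cleavage rate with protein)/(cleavage rate without protein). Repeat with independently folded RNA samples.

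If protection follows binding across the titration, tell the group that the loop substitution reduces protection by weakening the interaction with integrase.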